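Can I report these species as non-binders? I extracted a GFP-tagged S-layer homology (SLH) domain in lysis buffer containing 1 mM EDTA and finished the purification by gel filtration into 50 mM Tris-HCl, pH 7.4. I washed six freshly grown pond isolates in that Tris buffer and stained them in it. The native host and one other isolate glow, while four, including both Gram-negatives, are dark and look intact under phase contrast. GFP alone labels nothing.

Yes, you can report no detectable binding to those four strains.

Dark cells become ambiguous when the bacteria being tested have been exposed to EDTA. It releases lipopolysaccharide from outer membranes and disrupts S-layers, so a treatment intended to improve access can take away what the probe would have bound. A screen done that way needs an untreated portion of every species, including those expected to be negative, before a dark result can be trusted.

Your EDTA was used only to extract the protein. Gel filtration separated it from the probe, and your isolates were washed and stained in plain Tris. You have therefore already measured binding to untreated surfaces, which is what defines the binding range. You do not need another condition to answer your question.

Go ahead with your table, scoring intact cells only. The bright host shows that the probe works, and the dark GFP control argues against sticking by the tag. State the strains, buffer and probe concentration, and limit the claim to those strains, since other members of each species may differ.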